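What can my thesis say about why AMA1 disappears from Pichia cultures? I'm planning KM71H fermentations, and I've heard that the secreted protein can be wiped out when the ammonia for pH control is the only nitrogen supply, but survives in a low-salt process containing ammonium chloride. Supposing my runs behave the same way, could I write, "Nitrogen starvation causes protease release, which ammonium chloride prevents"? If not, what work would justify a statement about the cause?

That sentence turns a hypothesis into a finding. You can state firmly that AMA1 can be degraded suddenly and completely without the supplement, and that a harvest sample alone would pass this off as poor expression. You can also state that product survives in the supplemented process, with about half of the purified protein clipped at specific sites.

But that process is a package. Besides 5 g/L ammonium chloride from the start, it has about one-fifth basal salts, EDTA, and lowered copper and cobalt, at pH 6 and 30°C. Induction begins at an OD600 of 220 to 240, with 4 to 6 hours of adaptation followed by 12 to 16 hours near 0.07% v/v methanol. Reproduce all of it before varying parts if your aim is to obtain protein.

Starvation is plausible because diluted salts contain less phosphoric acid, take less ammonia to neutralize, and so begin with less ammonium. Increased ionic strength is a competing explanation for any benefit. Here is how to separate them.

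1. Follow an unsupplemented culture every few hours with a reducing gel and an ammonium assay. A band that comes and goes lets you write "degraded."
2. Compare the timing. Depletion ahead of the loss supports nitrogen shortage, and loss amid abundant ammonium points away from it.
3. Run otherwise identical cultures starting with 5 g/L ammonium chloride, 5.5 g/L sodium chloride (the same molarity), or neither.
4. Interpret them only if the culture with neither loses product again. Write "ammonium is implicated" if only ammonium chloride protects, "consistent with a salt effect" if both do, and "suggests another cause" if both fail.

Until you have that comparison, use this wording: "Ammonium chloride probably contributes to product survival, possibly by averting starvation-related protease release or by raising ionic strength, although trace metals, biomass and induction conditions may also play a part."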